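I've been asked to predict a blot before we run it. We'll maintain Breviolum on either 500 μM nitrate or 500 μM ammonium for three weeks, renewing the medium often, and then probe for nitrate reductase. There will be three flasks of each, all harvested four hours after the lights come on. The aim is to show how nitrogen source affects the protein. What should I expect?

A daily rhythm would be most people's concern, but the shared harvest time controls for it. The three weeks give me more pause. By then any adjustment is long over, and the enzyme needed to sustain growth may be too sparse to see. Users and non-users of a pathway could look identical.

So I expect little in the ammonium lanes, and faint, patchy or empty nitrate lanes too. That's how nitrate-replete Breviolum behaves, even if my explanation is a guess. We could easily decide that nitrogen source is irrelevant, or that the transfer failed.

The contrast appears just after starved cells are refed. I'll propose four nitrogen-free days for three cultures, a baseline sample, and then a split into 500 μM nitrate, 500 μM ammonium and no nitrogen, all illuminated. We'll harvest at three and six hours. With that design, I expect the 110 kDa band to rise clearly against cytochrome f in the nitrate flasks.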